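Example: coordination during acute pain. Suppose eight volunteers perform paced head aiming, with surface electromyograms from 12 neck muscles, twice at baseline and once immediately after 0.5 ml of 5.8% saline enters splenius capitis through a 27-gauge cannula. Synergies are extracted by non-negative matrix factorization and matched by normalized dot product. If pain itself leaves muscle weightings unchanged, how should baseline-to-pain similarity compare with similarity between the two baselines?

Factorization separates the recordings into muscle weightings, which describe which muscles act together, and activation curves, which describe when and how strongly each group is recruited. The normalized dot product compares the directions of the weighting vectors, so recruiting a group more or less strongly does not change its score. Two baselines will still score somewhat below 1 because of noise and ordinary variation between movements.

Could the needle or fluid change the weightings independently of pain? That would require an appreciable change in recruitment or in what the electrodes detect. A 27-gauge cannula is only about 0.4 mm wide, and 0.5 ml is roughly a few percent at most of the muscle's volume. Such a small local disturbance is unlikely to shift a 12-muscle pattern beyond its normal variation.

Baseline-to-pain similarity should therefore be about the same as baseline-to-baseline similarity, with both high but short of 1. Pain could still alter the timing or size of the activations without lowering this measure.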